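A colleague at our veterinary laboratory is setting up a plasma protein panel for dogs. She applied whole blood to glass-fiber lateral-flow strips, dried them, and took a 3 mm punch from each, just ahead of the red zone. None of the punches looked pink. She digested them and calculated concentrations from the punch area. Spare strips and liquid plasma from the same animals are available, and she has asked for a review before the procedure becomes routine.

Replace the punch with one long piece, and leave out the 5 mm nearest the red cells. That band can give almost double the protein per area of the remaining plasma zone, so her concentrations are probably inflated. Abundant and scarce proteins alike are affected, and the absence of pink does not rule it out.

The recommended distances have only been lightly tested, with human blood on one design, and the cause of the gradient is unknown. For dogs, she should proceed as follows.

1. Section triplicate strips from at least two animals into successive 5 mm lengths, starting at the red-cell boundary. Compare unnormalized recovery per area to see where it levels off.

2. Unless that profile suggests otherwise, cut across each strip at 5 and 20 mm and extract everything between. Both cuts must lie within the plasma. Expect recovery to drop by about a quarter along the piece, which is why its placement must stay constant. Losing the first band is unlikely to remove any target altogether.

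3. Calculate plasma volume as area times a factor calibrated for this window against the matched canine plasma.

4. For every strip, plot each protein's relative deviation from its replicate mean. Where they move together, use normalized response = response × (mean total protein across strips / this strip's total protein). Save the uncorrected numbers, since this scaling removes true differences in total protein between dogs.

5. Require a coefficient of variation below 20% for each target, and examine its strip-to-liquid ratio in several animals. An excellent overall correlation can conceal individual biases. Hemoglobin, carbonic anhydrase 1 and peroxiredoxin-2 tend to read high, while hydrophilic and nucleic-acid-binding proteins may be underrecovered.

She should repeat the profile for a new membrane or blood volume, an unusual hematocrit, or a shorter plasma zone.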